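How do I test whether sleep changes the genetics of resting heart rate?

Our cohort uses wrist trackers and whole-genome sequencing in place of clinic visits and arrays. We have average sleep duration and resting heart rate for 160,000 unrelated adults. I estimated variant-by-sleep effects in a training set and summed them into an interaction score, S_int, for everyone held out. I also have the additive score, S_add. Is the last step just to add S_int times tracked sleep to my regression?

Best answer: Sleep is heritable, so that product can mislead. If heart rate actually modifies genetic effects on sleep, tracked sleep carries heart rate into your predictor. This biases the coefficient, which robust standard errors cannot repair.

Train an additive sleep score, S_sleep, check that it predicts sleep in the held-out set, and test the product in:

heart rate ~ S_add + tracked sleep + S_int + S_int×S_sleep + covariates.

Keep tracked sleep as a main effect. Then rerun everything with the traits swapped, correcting for both tests. Expect less power, and don't use this if S_sleep predicts poorly.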